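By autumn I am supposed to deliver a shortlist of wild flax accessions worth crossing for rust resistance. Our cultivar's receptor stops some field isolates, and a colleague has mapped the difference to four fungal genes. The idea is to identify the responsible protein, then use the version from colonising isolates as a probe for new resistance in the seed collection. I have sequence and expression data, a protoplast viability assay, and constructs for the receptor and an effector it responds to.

A genetic map shows only what differs between isolates. If all of ours make the recognised effector, it leaves no peak, and my colleague's locus could encode a suppressor of the response. Testing candidates with the receptor alone would then give me four negatives and no probe. My first experiment therefore needs wells where receptor and effector are already causing death that a candidate could prevent.

I'll begin by looking up where the effector lies and whether colonisers carry and express it intact. If they do, suppression becomes more plausible. If it sits within the interval and its variation explains infection, I can give rescue less attention.

Next I'll clone blocked and colonising versions of every candidate with a protein or expression difference, however small. Our receptor is intracellular, so signal peptides come off. I'll establish effector-dependent killing in flax cells, which should have the necessary signalling partners, and cut back receptor DNA if it is lethal by itself.

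Each batch then gets the full set. Receptor alone defines B, and receptor with effector defines D. Each allele goes in once with receptor, and once with receptor and effector to give S. Parallel wells without receptor check toxicity and reporter effects. The effector amount never changes, and a neutral construct replaces anything omitted.

I'll compare alleles within batches using (S − D)/(B − D). If only the colonising version restores signal, even incompletely, and neither disturbs baseline, I have a suppressor. If only the blocked version causes receptor-dependent killing, I have ordinary recognition. Binding or phosphorylation would not settle this, since unrecognised variants can show both.

Because overexpression is limited evidence, the tested alleles must also predict our isolates' phenotypes, with other variants marked untested. Then I can screen the collection. One receptor's suppressor can trigger another receptor, so accessions responding specifically to it go on my shortlist, pending rust tests on whole plants.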